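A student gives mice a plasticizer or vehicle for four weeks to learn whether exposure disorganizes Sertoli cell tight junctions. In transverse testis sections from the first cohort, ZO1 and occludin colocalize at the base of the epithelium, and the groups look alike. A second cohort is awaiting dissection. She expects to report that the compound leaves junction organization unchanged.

**1. What do her images establish?**

They establish that both proteins remain basal. They cannot show that even gross organization is intact. A transverse cut meets the junctional mesh on edge, reducing connected borders and isolated fragments alike to dots and arcs. Severe damage could therefore pass as normal.

**2. How should she examine the second cohort?**

She needs surface views of whole-mount tubules, with both groups processed together.

1. Strip the tunica albuginea from one fresh testis and separate the tubules in PBS.
2. Digest with 1 mg/ml collagenase for 5 minutes at room temperature, then wash.
3. Fix in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C, then wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, then wash.
5. Block in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 for 1–2 hours.
6. Incubate overnight at 4°C with antibodies to ZO1 and WT1, which marks Sertoli nuclei. Wash, add secondaries for 1–2 hours, wash and mount.
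7. Acquire confocal stacks through the junctional layer in several regions per mouse, because junctions remodel with stage. Make maximum-intensity projections without the far wall, which could conceal breaks.

An occludin antibody would first need validation on control tubules.

**3. How should she interpret the projections?**

Vehicle controls must show connected outlines, or handling or staining is suspect. Disconnected fragments in exposed mice then indicate disruption, although germ cell loss may contribute. She can score each mouse's fraction of fully outlined Sertoli cells, but this score is unvalidated and might miss mild defects.

Sections of the other testis can reveal displaced claudin-11, claudin-3 or JAM1. Even with continuous ZO1, she needs electron microscopy to assess membrane contacts, and interstitial sulfo-NHS-LC-biotin injection in separate testes to assess sealing.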